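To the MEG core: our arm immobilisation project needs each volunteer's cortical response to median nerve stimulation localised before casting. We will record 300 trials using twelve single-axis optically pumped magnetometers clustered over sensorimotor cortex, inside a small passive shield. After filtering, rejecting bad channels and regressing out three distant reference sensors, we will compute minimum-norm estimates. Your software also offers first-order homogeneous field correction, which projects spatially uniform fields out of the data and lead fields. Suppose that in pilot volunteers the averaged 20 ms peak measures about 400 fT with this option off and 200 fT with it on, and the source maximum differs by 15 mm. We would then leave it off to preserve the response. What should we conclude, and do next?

Losing half the peak looks bad, but how much should I expect to lose? The correction removes three of twelve spatial dimensions, or a larger share after channel rejection. Across a small cluster, much of a cortical field can resemble a uniform one, especially if the sensors mainly cover one lobe. A fall from 400 to 200 fT is therefore plausible with everything working properly.

Would that halve the estimated source? The lead fields undergo the same projection, so the model expects the smaller signal. I can drop model mismatch, although some information really is lost. What matters is whether interference falls further than signal does.

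Assuming 15 fT per root hertz over 150 Hz, sensor noise is about 180 fT per trial, or roughly 10 fT after 300 trials. If that were all, correction would cut the signal-to-noise ratio from about 40 to a little over 20. But 2 pT of residual interference would average down only to about 115 fT. The uncorrected ratio would then be 3.5, while removing nine tenths of that interference would give about 13, despite the halved peak.

Have the references already removed it? Possibly, but fields vary with position inside a small shield, and distant sensors do not share the head's movement. Considerable interference could remain that is nearly uniform across the cluster. Any stimulus-locked part would survive averaging and might even contribute to the 400 fT.

Nor does the 15 mm shift pick a winner. With twelve channels, a minimum-norm maximum is broad, and either noise or the altered spatial weighting could move it that far.

I am confident that these numbers do not justify switching correction off, and I moderately expect it to help. I would reanalyse the pilots both ways, each with its own matching noise covariance, comparing the peak relative to baseline noise and the scatter of source locations across resampled trials. Unless correction worsens that performance, I would keep it on, fixing the choice for every session before anyone is cast.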